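This method sets P, the proportion of genomic windows with effects, in a Bayesian window mixture model when SNPs vastly outnumber records.

Estimating P from all SNPs can inflate it badly. In simulated cattle data with common causal variants, moderate heritability and about 150 SNPs per record, a model with one common SNP-effect variance includes almost every window when only about a tenth hold a causal locus. At roughly a dozen SNPs per record, it recovers P, although inflation can return on the same panel with fewer records. The surplus windows probably enter by fitting residual noise.

Window-specific variances cause a different failure. They give the model a second way to silence a window besides excluding it, so P stays near its starting value at either density.

First, simulate a few traits with known P using your own genotypes and record count. Fit the common-variance model to the full and thinned panels from distant starts, such as 0.04 and 0.4. Judge each panel by whether it recovers P, since chains can agree on an inflated value.

For similar data with about 4,000 records, build the thinned panel from about 50,000 evenly spaced SNPs in 1 Mb windows. Give each SNP in an included window an inclusion probability of k/m, capped at one, where m is that window's SNP count. Use k = 10 here, which recovers P better than k = 2. At about 600,000 SNPs, use k = 2, which predicts slightly better when P is fixed.

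One way to set the effect variance's prior mean is Va/(H × P₀ × W × k), where Va is additive genetic variance, H is mean heterozygosity, P₀ is the starting or fixed proportion and W is the number of windows. For a scaled inverse chi-square prior with four degrees of freedom, the scale is half that mean.

If only the thinned panel passes, the first thing to try is estimating P there, then fixing it in the full-density run, where window-specific variances are now an option. On your simulated traits, compare that run with one using the true P.

These patterns hold for Gibbs sampling with a few hundred common causal variants. For real traits, rare variants or other window sizes, keep the distant starts and simulate matching conditions before committing to two stages.

Direct estimation is right when the full panel recovers P. Otherwise, default to trying the thinned estimate, and report results across several assumed values if neither panel passes.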